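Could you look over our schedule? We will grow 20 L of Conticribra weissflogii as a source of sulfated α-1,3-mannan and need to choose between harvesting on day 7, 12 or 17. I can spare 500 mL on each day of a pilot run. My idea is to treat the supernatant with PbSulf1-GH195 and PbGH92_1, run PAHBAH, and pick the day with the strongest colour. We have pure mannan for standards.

Put a column before the digest. These enzymes can seemingly be inactive on raw supernatant and work after enrichment. That rests on anecdote, but it could make your best day look empty.

1. Load each filtered sample onto an anion exchanger, wash through 1.2 M NaCl and collect 1.35–2.5 M. Desalt into equal small volumes, expecting to lose about a fifth.
2. Digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS, pH 7.5, with 500 mM NaCl and 3.5% sea salts. Include unspiked and heat-inactivated controls.
3. Add the same modest mannan spike to each fraction and to buffer. A smaller PAHBAH gain in the fraction means interference.
4. Use a mannan dilution series to confirm that you could detect a yield worth harvesting.

Why would raw supernatant fail? We don't know. Other sulfated glycans may inhibit the enzymes, or the mannan may be too dilute, as cultures can hold roughly a thousandth of the usual 1 mg/mL. This salt window addresses either.

Enrich and repeat any day that fails step 3 or 4, then harvest on the day with the most mannan per litre.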